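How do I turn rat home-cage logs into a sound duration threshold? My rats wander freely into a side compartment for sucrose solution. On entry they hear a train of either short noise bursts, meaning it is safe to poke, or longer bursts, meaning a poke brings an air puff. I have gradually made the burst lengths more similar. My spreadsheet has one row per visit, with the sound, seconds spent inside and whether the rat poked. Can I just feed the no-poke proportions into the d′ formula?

Best answer: Look at the seconds-inside column first. Your apparatus starts a trial whenever a rat looks in, whether or not it wants sucrose. Such visits get scored as hits on punished sounds and false alarms on safe ones. Both rates climb, d′ falls, and your threshold comes out too large.

Histogram the safe visits by length and response, ideally using days before punishment began. If fleeting no-poke visits form their own sharp peak, choose a minimum stay just above it. It might be a second or a few, but don't borrow somebody else's value. Without that peak, leave the data alone.

Apply this single minimum to every row, ignoring sound and response. Longer no-poke visits stay in. Then, per rat and burst difference, get H and F from the same days using (no-poke visits + 0.5)/(visits + 1). In your spreadsheet, d′ is NORM.S.INV(H) − NORM.S.INV(F), and the threshold is where it passes 1.

Report the unfiltered answer too, because a rat that recognises the warning and bolts also gets removed. How much filtering changes thresholds is not well established, so compare both versions and a few neighbouring minimums.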